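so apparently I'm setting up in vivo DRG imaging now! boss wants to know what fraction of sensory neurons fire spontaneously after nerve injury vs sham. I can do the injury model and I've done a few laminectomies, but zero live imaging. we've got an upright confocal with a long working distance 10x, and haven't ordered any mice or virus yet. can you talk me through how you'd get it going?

I'd image L4 in a terminal prep with GCaMP6s, using Pirt-Cre crossed to Ai96 for broad labelling. If breeding is too slow, inject AAV9-CAG-GCaMP6s into newborn pups (roughly 10^11 genomes, subcutaneously) and image at eight weeks, accepting patchier labelling. If expression is weak, small transients sink into noise and active cells look silent, even with a newer GCaMP. Virus may express well enough in DRG, so check in a pilot whether dim cells seem quieter. Inject injury and sham groups identically, and treat the active fractions as lower bounds.

1. Get animal approval moving, order spinal clamps, and try to visit a lab that does this. Budget five to ten practice mice.
2. Under about 1.5% isoflurane, with the body at 37°C, extend your laminectomy laterally to expose the ganglion. Leave the capsule intact and control bleeding with gelatin sponge.
3. Clamp the flanking vertebrae, since breathing motion mimics activity. Cover with warm saline and monitor its temperature, as cooling alters firing.
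4. Use low 488 nm power, an open pinhole and about 2 to 4 frames per second. Record ten minutes before touching the paw.
5. Finish with brush, pinch and electrical stimulation proximal to the injury. Your denominator is all spontaneously active or responsive cells, and paw stimuli alone miss axotomised neurons.
6. Motion correct in Suite2p, check outlines manually, and score blind. Treat each mouse as one replicate, planning on six to eight per group until you have pilot data.

Steady firing can look like a bright, flat trace. Applying lidocaine to the ganglion at the end helps, because firing cells dim while damaged ones stay bright.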